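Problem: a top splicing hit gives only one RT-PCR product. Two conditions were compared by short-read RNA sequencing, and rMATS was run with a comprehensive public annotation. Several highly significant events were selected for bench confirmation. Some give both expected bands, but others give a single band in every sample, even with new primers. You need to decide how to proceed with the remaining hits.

One predicted form may not exist in your material. rMATS generates candidate events from the annotation, including isoforms expressed only in other tissues. These can make the significant list considerably longer without any new reads, contributing both true events and absent structures. A plausible but untested explanation is that an absent isoform collects changing reads from exons or junctions it shares with expressed ones. Tightening the P cutoff will not clear them all, because the test never establishes that both forms are present.

1. Prepare a second annotation containing isoforms supported in any of your conditions. Trim cautiously, or you will lose real events. Run it on the existing alignments so that mapping stays constant.
2. Compare the outputs by coordinates, treating events with reversed path labels as the same. Mark calls found only with the comprehensive annotation, but do not reject them for that alone.
3. Verify the two paths of each significant event separately. This is the decisive step. Look for a transcript containing the whole path in long reads or independent data from your tissue. Otherwise, demand split reads at every defining junction. A cassette exon needs three: upstream inclusion, downstream inclusion and skipping. A healthy inclusion total can come entirely from one side. Combine conditions for this check so that complete switches are retained.
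4. For each annotation, calculate unsupported calls divided by all significant calls. Repeat at several minimum read counts and report the results.
5. Return to RT-PCR with the important supported events.

This procedure has not been validated as a filter, and the size of the problem in real tissue is uncertain, so rely on your own measured fraction. For a cross-check, try EventPointer BAM, which relies mainly on alignments. Do not assume that a tool is protected merely because it can detect novel junctions.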